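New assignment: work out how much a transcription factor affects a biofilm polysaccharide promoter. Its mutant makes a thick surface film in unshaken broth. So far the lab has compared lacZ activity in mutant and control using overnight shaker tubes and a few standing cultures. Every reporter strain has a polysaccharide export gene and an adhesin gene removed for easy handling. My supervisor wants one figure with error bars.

What should that figure describe? It should describe film-forming cells, and none of these strains qualifies. It's tempting to say that identical deletions cancel, but that assumes they don't interact with the regulator mutation. Losing polysaccharide production can create a roughly twofold apparent effect where intact cells show hardly any. Rebuilding the same genotypes wouldn't reveal that. The evidence is narrow and the mechanism unknown, so I must check our system.

First I'll make wild type and mutant with identical single-copy reporters and every matrix gene present. I'll use the film's medium and temperature, without shaking, because aeration can change the answer. I'll harvest film and broth together, break them up, and measure OD600 on what I actually assay. If lumps remain, I'll check biomass by total protein.

The figure will show this pair's mutant-to-wild-type ratio with a confidence interval, plus the absolute difference. A ratio tightly around one means no substantial transcriptional effect.

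The handling deletions become side experiments. For each, I'll run the deleted pair beside the intact pair and test the interaction term in a two-way ANOVA on log activity.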